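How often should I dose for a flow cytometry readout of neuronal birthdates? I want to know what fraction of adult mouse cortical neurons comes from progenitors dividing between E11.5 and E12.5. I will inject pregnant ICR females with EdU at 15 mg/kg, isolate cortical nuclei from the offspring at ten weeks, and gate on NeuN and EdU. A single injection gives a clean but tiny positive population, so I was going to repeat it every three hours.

Best answer: Inject every six hours, four times in all. Your cytometer needs ten-week-old mice, so survival through birth limits the schedule before S-phase coverage does. At this stage and dose, even four-hour spacing can cost nearly every pup through stillbirth or abandonment.

Counting noon on the plug day as E0.5, give 15 mg/kg intraperitoneally at noon on E11.5, 18:00, midnight and 06:00, for 60 mg/kg in total. This yields viable pups, although the survival rate is not well established, so follow pilot litters through nursing. If losses are heavy, use fewer injections, farther apart. Don't borrow a timetable from E10.5–E11.5, when denser dosing seems better tolerated.

Then check what you captured. Section a few newborns alongside single-injection controls, and expect roughly five times the density of labeled subplate neurons. In adults, divide EdU and NeuN double-positive nuclei by all NeuN-positive nuclei. Dissect consistently, because the fraction varies with layer and rostrocaudal level. Report it as the labeled fraction, since some cells may be missed and progenitors pass label to later-born daughters.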